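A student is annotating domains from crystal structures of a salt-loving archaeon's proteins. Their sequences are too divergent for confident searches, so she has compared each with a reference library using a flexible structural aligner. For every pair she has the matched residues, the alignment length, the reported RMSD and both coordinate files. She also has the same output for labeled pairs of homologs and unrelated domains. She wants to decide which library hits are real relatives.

Keep the aligner's residue matches, but calculate a new RMSD from one rigid superposition of the original coordinates.

**1. Why should she not classify on the RMSD of the flexible fit?**

That value is measured after fragments have been moved separately. Unrelated proteins contain similar short pieces, so bending greatly lowers their RMSD too. It hides differences in how the pieces are arranged, which is evidence she needs to reject false hits. Capping or penalizing bends does not remove the problem.

**2. How does she turn her files into a decision?**

She takes the N matched pairs, preferably from before any final extension under a rigid distance cutoff, which shifts both length and RMSD. She discards the fragment transformations, reads the matched Cα positions from the unbent files, and subtracts each domain's matched-atom centroid to obtain column vectors aᵢ and bᵢ. With outlier rejection off, she calculates:

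- H = Σ bᵢaᵢᵀ = USVᵀ, by singular value decomposition
- R = V diag(1, 1, det(VUᵀ)) Uᵀ
- RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N)
- s = RMSD − mN

Lower scores favor homology. On labeled training pairs, she chooses m and a threshold to reject the most negatives at her required sensitivity, say 90%. For a p-value, she standardizes s against random unrelated pairs and takes the lower normal tail, provided that distribution fits.

**3. What should she check before trusting the annotations?**

Rigid RMSD should generally exceed bent RMSD over the same residues. The size of the benefit is not well established, so she should compare their true negative rates at equal sensitivity on held-out superfamilies, keeping hard decoys apart from random pairs. Relatives with large hinge motions may score poorly and deserve inspection, perhaps domain by domain. The score has not been shown to distinguish homologs from unrelated proteins sharing a fold.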